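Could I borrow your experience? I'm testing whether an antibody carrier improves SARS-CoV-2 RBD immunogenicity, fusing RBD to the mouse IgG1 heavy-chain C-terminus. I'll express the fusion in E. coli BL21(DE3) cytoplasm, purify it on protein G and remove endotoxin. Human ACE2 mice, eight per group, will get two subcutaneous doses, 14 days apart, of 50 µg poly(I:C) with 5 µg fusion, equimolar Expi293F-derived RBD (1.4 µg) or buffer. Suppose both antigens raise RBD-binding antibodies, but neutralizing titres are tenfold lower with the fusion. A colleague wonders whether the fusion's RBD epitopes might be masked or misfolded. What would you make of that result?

Masking by the carrier is possible, but RBD is an independently folding domain that generally tolerates Fc fusion. A tether alone is unlikely to hide enough of its surface to cost tenfold.

Working backwards, the larger problem is the expression host. RBD needs four disulfides, and IgG needs its own for folding and assembly. The reducing cytoplasm of BL21(DE3) forms these poorly and adds no glycans, whereas your comparator has passed through mammalian folding and quality control. The unglycosylated Fc also loses most Fcγ receptor binding, removing part of the intended benefit.

Your checks could miss all this. Protein G selects for the antibody portion regardless of RBD folding, and misfolded RBD still raises binding antibodies against linear epitopes. Most potent neutralizing antibodies need the native shape, so binding with poor neutralization is just what I'd expect.

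Your colleague is probably right about misfolding, but the likely cause is bacterial expression, so the result wouldn't show that the carrier is harmful. Make the fusion in Expi293F too, with its light chain if it is a full IgG. Before immunizing, check assembly by size exclusion and confirm that both antigens bind ACE2 and conformation-dependent antibodies comparably.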